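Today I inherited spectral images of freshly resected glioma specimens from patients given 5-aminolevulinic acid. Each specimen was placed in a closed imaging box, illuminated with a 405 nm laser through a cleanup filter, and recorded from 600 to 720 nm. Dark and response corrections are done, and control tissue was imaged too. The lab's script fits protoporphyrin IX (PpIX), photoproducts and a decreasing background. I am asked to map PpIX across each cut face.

I will keep the existing script and its decreasing background. That constraint causes trouble when blue excitation is filtered from a white lamp, because escaping red light reflects off the specimen and can make the baseline climb. These images were made with a filtered laser in a closed box, so that source is absent and falling autofluorescence should dominate. After the usual look at control spectra and residuals to confirm this, I will fit every specimen with nonnegative fluorophore amplitudes and report PpIX wherever its amplitude exceeds that pixel's confidence half-width.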